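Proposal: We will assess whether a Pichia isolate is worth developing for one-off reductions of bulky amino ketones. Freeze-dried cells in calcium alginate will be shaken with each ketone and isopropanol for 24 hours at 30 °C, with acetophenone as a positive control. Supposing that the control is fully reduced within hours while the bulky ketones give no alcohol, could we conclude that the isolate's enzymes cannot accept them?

Review: An inactive cell preparation, the obvious objection, would be excluded by your control. However, every negative would come from the same support. Materials added for structure can alter catalytic performance, and a handicap too mild to show on a good substrate may push a poor one below detection. Acetophenone therefore cannot vouch for calcium alginate on the bulky ketones, and you could discard a useful isolate.

In Candida parapsilosis, swapping the gelling ion to zinc can raise conversion of sluggish amino ketones markedly, and can even yield a little product where calcium yields none. The mechanism is unsettled, and your isolate may behave differently, particularly if its reductases do not use zinc. As written, you could claim only that there was no conversion in calcium beads.

Because zinc's known penalty comes with repeated reuse, I would put it first in a screen for one-off reactions. Cure beads for 12 hours in chilled 2% w/v zinc chloride, alongside a matched calcium batch, and wash three times in 50 mM Tris, pH 7.5. Add a free-cell arm with identical biomass and ketone concentration, and follow all three for 24 hours before scoring any ketone as negative.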